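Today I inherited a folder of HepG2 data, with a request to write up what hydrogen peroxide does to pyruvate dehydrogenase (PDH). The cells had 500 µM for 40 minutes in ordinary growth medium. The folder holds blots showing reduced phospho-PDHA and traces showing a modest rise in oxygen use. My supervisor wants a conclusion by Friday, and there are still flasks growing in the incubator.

Data like these can arise when PDHA loses phosphate and glutamine drives respiration, while reversible oxidation of three DLAT cysteines holds PDH back. My working expectation is therefore lower activity, however activated the cells look.

I'll treat matched flasks, isolate mitochondria with phosphatase inhibitors, and measure PDH activity against protein content. I must leave out reductants or I could lose the inhibition. I'll also repeat the traces with and without a glutaminase inhibitor. Other groups' findings conflict, so I need my own HepG2 result before committing to a direction.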